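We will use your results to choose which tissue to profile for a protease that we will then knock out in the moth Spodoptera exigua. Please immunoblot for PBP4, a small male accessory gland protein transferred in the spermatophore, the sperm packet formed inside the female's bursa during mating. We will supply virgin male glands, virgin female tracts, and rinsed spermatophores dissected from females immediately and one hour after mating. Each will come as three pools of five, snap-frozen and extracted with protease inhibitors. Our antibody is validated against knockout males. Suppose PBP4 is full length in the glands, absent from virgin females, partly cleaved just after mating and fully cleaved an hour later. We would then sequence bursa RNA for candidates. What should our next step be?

Cleavage after mating would show when and where PBP4 is cut, but would it show which sex made the enzyme? First I need to trust the bands. Could they be a cross-reacting female protein? Knockout validation and blank virgin tracts make that unlikely. Could cutting occur during extraction? Snap-freezing, inhibitors and a consistent progression from intact to fully cleaved across three pools would argue for real processing.

Does intact protein in the glands clear the male, then? It does not. Seminal proteases are often stored as inactive precursors, held back by inhibitors, or made in a different part of the tract from their substrates. In moths, the ejaculatory duct contributes secretions, including proteases, that meet accessory gland products during transfer. A male enzyme activated on mixing would give intact PBP4 in the glands, partial cleavage just after mating and complete cleavage an hour later. A bursal enzyme entering the spermatophore would give exactly the same pattern.

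Does rinsing help distinguish them? It removes surface fluid, but leaves both male enzymes and any female ones already inside. If anything, early cleavage within a packet assembled from male secretions tilts me towards a male source.

Would bursa sequencing correct a wrong guess? The bursa is likely to express many proteases regardless, so it would supply plausible candidates even if none cuts PBP4. You could then spend generations on irrelevant knockouts.

I would hold off on bursa sequencing and test the source first, because I am confident these blots cannot settle it. Using fresh extracts without inhibitors, incubate accessory gland material alone, with the remaining male tract, with virgin bursa, and with both, then blot for the same fragment seen in spermatophores. Matching cleavage without female material would direct profiling to the male tissues involved. Cleavage requiring bursa would justify profiling it, although it might supply only an activator for a male enzyme.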